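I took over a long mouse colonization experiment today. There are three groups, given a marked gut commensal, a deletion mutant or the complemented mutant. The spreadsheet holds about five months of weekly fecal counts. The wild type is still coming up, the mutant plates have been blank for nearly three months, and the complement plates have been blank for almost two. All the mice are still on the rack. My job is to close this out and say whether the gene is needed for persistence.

Every blank in this spreadsheet came from a pellet, so all I know is when detectable shedding ended. Even after this long, those mice could hold ten or a hundred times the fecal detection limit internally. Writing "cleared" could exaggerate the defect and dismiss a complement that matches the wild type inside. The evidence for such hidden carriage is narrow, so I need to measure it here.

I'll keep everyone to one endpoint and take last pellets just before necropsy. From each mouse I need proximal small intestine, ileum, cecum and colon contents, with clean tools between sites. I'll weigh, homogenize, dilute and plate them on our fecal selective agar. CFU/g is colonies × dilution factor × suspension volume ÷ (plated volume × mass), and entering one colony gives each sample's limit.

Then I'll compare loads and positive fractions by segment, verifying colonies wherever gut and pellet disagree. Rescue gets three separate verdicts, for shedding time, load and location. If a mouse yields nothing anywhere, I'll write "undetected at these sites and limits."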